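Dear colleague,

Subsampling is meant to make neural datasets small enough to compare their geometry. But choosing highly active moments favours the torus, or doughnut shape, in real grid-cell activity, whereas choosing randomly favours it in non-oscillating simulations. High activity probably marks dependable rhythms in the recordings and mere chance in those models.

Mild acid is meant to free lipid A from bacterial lipopolysaccharide for analysis. A recipe adequate for several strains may barely cleave another, perhaps owing to different core sugars, leaving an unrepresentative sample. Both procedures treat everything alike while serving some subjects better than others, which brings me to your proposal.

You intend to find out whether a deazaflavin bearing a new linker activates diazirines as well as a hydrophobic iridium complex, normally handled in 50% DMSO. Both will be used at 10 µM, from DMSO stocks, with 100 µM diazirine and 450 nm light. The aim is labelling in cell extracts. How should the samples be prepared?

Your catalysts are the unlike subjects, and the medium is your sampling rule or acid recipe. Borrow iridium's medium, and you may conclude that the linker has spoiled a perfectly good catalyst. The connection to those cases is only one of logic, for the mechanism here is particular: irradiated deazaflavin makes dimethyl sulfone from DMSO and consequently decays faster, which depresses its apparent activity. Your derivative may well do so too, but that needs checking.

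Prepare it in phosphate-buffered saline, pH 7.4, allowing only 2% DMSO from the stocks, and run both catalysts in 50% DMSO alongside. Give every vial 10 minutes of argon, and measure conversion after 1, 2, 5 and 15 minutes of light. Faster loss of catalyst absorption in 50% DMSO, with a sulfone proton signal near 3.1 ppm, would support the suspicion. Base your verdict on the derivative's performance in buffer.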